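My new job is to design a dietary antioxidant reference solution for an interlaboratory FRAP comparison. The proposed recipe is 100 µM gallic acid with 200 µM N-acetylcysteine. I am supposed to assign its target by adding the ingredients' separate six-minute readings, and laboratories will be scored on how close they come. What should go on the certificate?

That sum would fail competent laboratories. N-acetylcysteine inflates gallic acid's FRAP response far beyond anything a thiol-only blank accounts for. At this twofold excess I should expect something like double the signal, and an extreme phenol–thiol pairing gives almost five times. Perhaps the thiol adds to quinones and drives further oxidation, or perhaps the phenol ferries its electrons to iron, but my target would be wrong on either account.

I could certify the phenol alone. Everyone would add 2.5 moles of mercury(II) acetate per mole of thiol before the reagent, which means 0.5 µmol per millilitre of this solution. That lands within about 10% of gallic acid by itself, but gives every participant highly toxic waste.

I could instead certify a total by CUPRAC, where small thiols add within 5%, but this comparison is about FRAP. Any later version in a food matrix would need its own cysteine spike before I trusted either route.

The recipe is still open, so I'll remove the N-acetylcysteine from the FRAP reference and offer the original blend as a separate CUPRAC sample.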